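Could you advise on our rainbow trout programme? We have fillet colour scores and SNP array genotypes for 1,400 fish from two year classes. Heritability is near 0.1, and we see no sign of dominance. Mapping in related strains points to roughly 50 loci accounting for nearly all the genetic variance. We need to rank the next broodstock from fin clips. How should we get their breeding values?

Most people would fit GBLUP and stop, reasoning that an additive trait with few, noisy records leaves machine learning nothing to gain. However, GBLUP gives every marker the same prior variance, whereas trees can concentrate on the few loci that matter most. With about 50 QTL, a tuned random forest can win, and your small reference set and low heritability favour that outcome.

The expectation rests on one livestock simulation design, so check it for trout.

1. Simulate additive traits on your genotypes with 50, 100 and 5,000 QTL at a heritability of 0.1.
2. Tune the forest on a separate replicate.
3. Train both models on the same 20 further replicates, and predict simulated offspring.
4. Correlate predictions with true breeding values, and report the mean paired difference with its standard error.

Scrutinise your mapping evidence most closely, because forest accuracy falls as QTL are added while GBLUP's barely changes. The lead may be gone by 100. If the sparse case is credible and the forest wins, rank with it, expecting a modest gain.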